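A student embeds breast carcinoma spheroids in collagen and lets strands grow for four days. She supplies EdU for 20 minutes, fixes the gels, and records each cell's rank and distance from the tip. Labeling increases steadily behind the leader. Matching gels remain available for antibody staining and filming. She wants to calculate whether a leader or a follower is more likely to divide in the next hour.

Start with cells that hold their positions. If they pass through the cycle at a steady local rate r(x), the fraction in a phase lasting T is approximately r(x)T. Thus G2/S ≈ T(G2)/T(S), which is constant along the strand when durations are uniform. M/Ki-67, the mitotic share of cycling cells, is also constant. Quiescent cells cancel from both ratios.

Now let cells advance during G2. They divide a distance of speed × T(G2) ahead of where replication ended. A speed of 0.05 µm/min sustained for four hours would give 12 µm, roughly a cell's width. The front gains G2 cells without gaining S cells, so it can have the least EdU and the most divisions. Two-color FUCCI sums these phases and can erase the contrast. This reasoning gives five steps.

1. Measure the terms separately by rank. EdU marks S, phospho-histone H3 marks M, cytoplasmic cyclin B1 without that mitotic mark identifies G2, and Ki-67 marks cycling cells.

2. Look for G2/S and M/Ki-67 increasing tipward. For her question, divisions per cell-hour are approximately the raw M fraction divided by mitotic duration in hours.

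3. Displacement accumulates with age, so fix directly after pulses spanning 15 to 120 minutes. EdU-positive G2 cells are younger than the pulse and should trail the negative ones. The youngest class may include late S cells.

4. Mitotic duration might vary, so count divisions live at each position. Random steps cancel only when their signs are kept, so average tip-relative velocity over around a hundred tracks aligned backward from division. Forward bias should emerge in G2.

5. Balance each phase fraction with ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, where x is distance behind the tip. Tracks supply diffusivity D and velocity V, including the negative G2 contribution. Use reciprocal phase durations as transition rates, produce two daughters per mitosis, and fit cycle entry to EdU. Check the predicted mitoses against her counts.

Live confirmation is limited and laboratories disagree, so her own counts must establish whether the ranking reverses.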